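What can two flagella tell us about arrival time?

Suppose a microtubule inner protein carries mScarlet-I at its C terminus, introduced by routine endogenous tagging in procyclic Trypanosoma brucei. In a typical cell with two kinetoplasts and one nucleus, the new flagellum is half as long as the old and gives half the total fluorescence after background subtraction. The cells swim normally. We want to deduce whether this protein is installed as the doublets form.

Fluorescence F equals length L times fusion density d times brightness per molecule. With fast maturation, that brightness roughly cancels:

R = (F_new/L_new)/(F_old/L_old) ≈ d_new/d_old.

Here R = 1, but native protein appears nowhere in this equation. C-terminal tagging can advance incorporation without changing location, possibly through losing the regulatory 3′ UTR or altering interactions, although evidence is sparse. Early and late proteins can therefore both yield one, however many cells you average.

To separate them, measure R with N-terminal mScarlet-I and the native 3′ UTR. Another one supports early installation. A clearly lower value suggests late installation, which needs tag-free confirmation.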